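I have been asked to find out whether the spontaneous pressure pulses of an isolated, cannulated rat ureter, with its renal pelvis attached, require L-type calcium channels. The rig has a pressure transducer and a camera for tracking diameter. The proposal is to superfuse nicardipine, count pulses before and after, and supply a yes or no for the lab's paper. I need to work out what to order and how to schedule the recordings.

Spontaneous activity in an intact tissue can respond quite differently to two dihydropyridines. In mouse renal pelvis, 1 µM isradipine abolishes detectable Ca²⁺ waves, whereas 1 µM nicardipine mostly spares their frequency and spread. At 10 µM, isradipine weakens or stops contractions and nicardipine does little. My guess is that some of isradipine's effect comes from T-type block. Rat tissue might behave differently, but if it is similar, nicardipine alone would have me write "no" where isradipine would have me write "yes". Measuring pressure gives me no protection against that.

So I will order both, along with the T-type blocker TTA-A2. I need four groups of separate preparations, one for each drug and one for vehicle. Once the pulses are steady, I will record each preparation's baseline. I will then step through 1 nM, 10 nM, 100 nM, 1 µM and 10 µM, waiting ten minutes and recording for five at every level. The vehicle group gets matching solvent at matching times.

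I will express pulse frequency and amplitude as fractions of each baseline and compare them with vehicle. I will keep the camera running too, since local contractions could continue without generating much pressure. If we add calcium imaging, I will take ten minutes of baseline and twenty at 1 µM, scoring wave frequency, propagation and wall movement separately. Mouse pelvis can still contract irregularly after isradipine has removed its visible waves.

Suppression by TTA-A2 would support a T-type contribution, though it would not tell me what isradipine acts on. The verdict rests on the two dihydropyridine curves. If both suppress the pulses below 1 µM, I will report support for L-type dependence. If they diverge, I will give the lab each drug's result by name and keep any channel assignment out of the paper.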